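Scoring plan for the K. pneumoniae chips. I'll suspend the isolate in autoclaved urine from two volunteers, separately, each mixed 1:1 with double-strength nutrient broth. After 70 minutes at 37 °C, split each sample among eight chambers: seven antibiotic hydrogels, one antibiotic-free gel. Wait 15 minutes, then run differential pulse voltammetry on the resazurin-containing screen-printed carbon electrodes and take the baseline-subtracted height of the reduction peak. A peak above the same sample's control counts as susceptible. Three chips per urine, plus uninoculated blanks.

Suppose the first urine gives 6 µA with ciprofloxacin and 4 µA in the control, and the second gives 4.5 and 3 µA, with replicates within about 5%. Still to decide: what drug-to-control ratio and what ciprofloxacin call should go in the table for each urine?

The peak measures resazurin that the bacteria have not yet reduced, so an effective antibiotic should leave it higher than the control. What matters is whether anything else could raise it by half in the ciprofloxacin chamber alone.

Urine is the obvious variable. Its pH can shift the peak and alter ciprofloxacin activity, its constituents can foul carbon, and autoclaving can decompose some urea and make it more alkaline. Each drug chamber, however, shares its urine, broth, inoculum and handling with its own control. Urate and ascorbate mainly give oxidation signals away from the resazurin reduction peak, and baseline subtraction removes broad background. To change the call, urine would have to erase or create a 50% difference between matched chambers. Your second urine gives 25% lower currents in both, which looks like a shared change in sensitivity that cancels in the ratio. Your uninoculated blanks will show whether that is the explanation.

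The loaded gel could also do more than deliver drug. Both chambers contain gel, so dilution and dye uptake should be similar. Ciprofloxacin is electroactive, but its usual signal on carbon is an oxidation at strongly positive potentials, far from your peak. It would have to add 1.5 to 2 µA at the resazurin potential, or enhance the electrode response by half, which is unlikely and would also appear in the blanks. The differences are about ten times your replicate spread, so neither concern offers a convincing alternative to reduced bacterial metabolism.

Enter a drug-to-control ratio of 1.5 for the first urine (6/4) and 1.5 for the second (4.5/3), and score ciprofloxacin as susceptible in both under your stated rule. Keep each urine normalised to its own control, since the difference in absolute current does not indicate a difference in susceptibility.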